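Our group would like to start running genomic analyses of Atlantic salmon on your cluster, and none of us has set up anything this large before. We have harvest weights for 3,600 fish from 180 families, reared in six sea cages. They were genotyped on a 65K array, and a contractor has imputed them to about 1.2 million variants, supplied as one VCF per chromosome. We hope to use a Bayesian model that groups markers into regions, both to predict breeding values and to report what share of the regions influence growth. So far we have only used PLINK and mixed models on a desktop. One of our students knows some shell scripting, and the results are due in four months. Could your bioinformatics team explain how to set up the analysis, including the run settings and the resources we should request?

Start with the 65K array, since imputed variants usually add little prediction accuracy in family data. Filter in PLINK (call rate 95%, minor allele frequency 1%), check parentage, and run GBLUP as a baseline, fitting cage, sex and harvest age.

Next, run BayesC in JWAS, estimating the inclusion proportion and marker variance, and summarize by 1 Mb windows. Use three differently initialized chains of 50,000 iterations, discarding 10,000 and saving every 20th. Request four cores, 16 GB and 24 hours per chain, adjusting after timing 1,000 iterations. Use fivefold validation, within families if you select among siblings.

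Estimate the share of influential regions on the array, since dense imputed windows can fit noise and push it toward 100%. Use a window selection model (BayesN) with about ten markers fitted per active window and one shared effect variance, starting chains at shares of 0.04 and 0.4. Check that they agree and that you can recover known shares from phenotypes simulated on your genotypes. If not, thin further or present a range of assumed shares. Also report variance explained per window.

For imputed data, keep variants with imputation R2 above 0.8 and prune near duplicates. Fix the share at the array estimate, fit about two markers per active window and rescale the variance prior. The full matrix takes 35 GB in double precision, so request 128 GB and allow up to a week per chain, subject to a pilot. Fine mapping only the strongest regions is much cheaper.

Allow a month each for cleaning, array analyses with simulations, imputed data and writing. Your student can submit chains and folds as job arrays.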